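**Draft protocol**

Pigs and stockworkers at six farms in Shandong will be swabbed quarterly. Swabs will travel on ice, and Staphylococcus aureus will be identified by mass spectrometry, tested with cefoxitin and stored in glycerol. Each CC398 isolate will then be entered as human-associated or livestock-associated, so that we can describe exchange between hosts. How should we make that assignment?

**Comments**

The last step needs a way to recognise every member of a mixed category. Markers established on one kind of member can be absent from others, which then vanish from the tally. Counting germ-cell bridges in fetal mouse ovaries by the protein TEX14 has this weakness: many young bridges have yet to accumulate it.

The obvious choice here, the three canonical SNPs, identifies only the livestock lineage prevalent in Europe and North America. China has another animal-adapted clade, including pig MRSA, that types as human. You would undercount livestock strains and could infer transmission from workers that never occurred. I suggest this instead:

1. Sequence the CC398 isolates, whether resistant or susceptible to methicillin.
2. Build a recombination-masked core-genome tree with international references and Chinese animal, worker and patient genomes.
3. Use the SNPs only to locate the classic livestock clade.
4. Record isolates as regional livestock if they cluster with the Chinese animal clade and lack a complete set of scn, chp and sak. Treat tet(L), rather than tet(M), as support, never as proof alone.
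5. Record isolates as human-associated if they cluster with human references, generally with those immune evasion genes intact. Leave other placements unresolved.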